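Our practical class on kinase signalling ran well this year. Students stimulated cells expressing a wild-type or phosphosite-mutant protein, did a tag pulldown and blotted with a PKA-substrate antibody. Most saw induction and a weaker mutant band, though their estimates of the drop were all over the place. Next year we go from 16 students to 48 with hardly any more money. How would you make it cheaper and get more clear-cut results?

I'd prepare the lysates centrally and have students start at the pulldown, in twelve groups of four. That saves culture costs and removes variation in transfection and stimulation. Make one large batch of wild-type and mutant, each with and without stimulation, and freeze single-use aliquots at minus 80°C with phosphatase inhibitors. Test a set beforehand.

The scatter probably also comes from uneven bead recovery and saturated bands. Have students divide each phospho signal by the tag signal, subtract the unstimulated value, and express the mutant response as a percentage of wild-type on the same blot. Two-colour detection is best if you have the imager, and duplicate blots will do otherwise. Give everyone the same background subtraction method and pool the class results.

Antibody and beads are the other big costs. Two groups can share a 10-well gel, and trimmed membranes need only 2 to 3 mL of primary. Pilot half the usual beads and antibody, and bulk out agarose beads with plain resin so nobody loses the pellet.

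If the protein is strongly expressed and its phospho band stands out in whole lysate against an untransfected control, you could skip the pulldown altogether.

The remaining mutant signal may well be real phosphorylation at other sites, since the antibody also recognises partial motifs. For a yes-or-no result, try a mutant lacking all the responsive basic sites, if they're known, and check in your pilot that it loses induction. Otherwise, ask students to explain the remaining band. Keep a good blot image for groups whose transfer fails.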